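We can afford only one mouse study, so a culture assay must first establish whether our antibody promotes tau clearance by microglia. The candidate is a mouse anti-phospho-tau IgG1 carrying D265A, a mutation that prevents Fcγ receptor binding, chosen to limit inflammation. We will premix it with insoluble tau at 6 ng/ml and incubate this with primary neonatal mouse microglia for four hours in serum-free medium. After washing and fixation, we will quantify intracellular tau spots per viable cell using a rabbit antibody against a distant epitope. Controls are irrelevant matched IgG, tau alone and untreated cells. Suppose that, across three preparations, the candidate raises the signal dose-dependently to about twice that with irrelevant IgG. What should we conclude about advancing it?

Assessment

A doubling is surprising here, because antibodies normally promote microglial uptake through Fcγ receptors, which D265A prevents this one from engaging. Serum-free medium supplies no complement, and mouse IgG1 activates it poorly anyway. Another uptake route is possible, but I need to consider what else could double a spot count.

At roughly 50 kDa, 6 ng/ml tau is about 0.1 nM in monomer units. Even 1 µg/ml antibody would be about 7 nM, ample to coat the aggregates, with bridging possible along the dose range. Assuming 100 µl, 30,000 cells and a thousand monomers per particle, there are around 200 particles per cell, many probably too faint to count. Gathering just a tenth into clusters of five would create four brighter spots per cell, enough to double a low baseline. Large clusters could also settle onto cells faster. That effect could be dose-dependent and reproducible, and irrelevant IgG would not mimic it because it cannot bind tau.

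Even if all the spots are truly internal, their abundance reflects entry minus destruction. With constant entry and a one-hour half-life, cells at four hours retain about 1.4 hours' worth of uptake. Stretch the half-life to four hours and they retain about 2.9. Antibody that slowed degradation could therefore give the same doubling as antibody that doubled uptake.

Competition with the detection antibody worries me little, since its epitope is distant and masking would lower the signal. Cell loss is also an unlikely explanation, as counts are made per viable cell and a twofold denominator error would be conspicuous.

My reading is that the candidate increases visible cell-associated tau, and I am fairly sure this does not establish clearance. I would hold the mouse study until a denaturing assay of total tau in cells plus medium shows faster loss over a day or two than with irrelevant IgG, using cell-free wells to account for adsorption.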